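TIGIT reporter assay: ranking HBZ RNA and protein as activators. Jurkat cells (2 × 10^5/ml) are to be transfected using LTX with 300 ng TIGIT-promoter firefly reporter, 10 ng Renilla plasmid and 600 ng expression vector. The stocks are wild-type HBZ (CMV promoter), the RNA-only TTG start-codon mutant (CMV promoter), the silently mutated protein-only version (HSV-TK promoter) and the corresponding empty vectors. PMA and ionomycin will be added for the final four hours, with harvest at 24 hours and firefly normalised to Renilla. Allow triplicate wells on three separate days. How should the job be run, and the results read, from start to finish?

Ranking the RNA against the protein requires comparable expression, but these stocks differ in promoter as well as insert. CMV is generally much stronger than HSV-TK in Jurkat cells, plausibly by roughly tenfold or more, and PMA with ionomycin stimulates it further. That difference could easily exceed any real difference between the HBZ products. Equal DNA masses do not correct it, nor do the matching empty vectors or Renilla. A weak protein-only response could therefore simply mean that little protein was made.

A smaller concern is that stimulation or HBZ may alter Renilla expression. This matters if the shift approaches the firefly effect, which inspection of the raw counts will reveal.

The job should begin with moving the protein-only insert into the same CMV backbone, with matching untranslated regions, and sequencing it. Each construct or empty CMV vector is then transfected at 600 ng with 300 ng reporter and 10 ng Renilla, in triplicate on three days. PMA and ionomycin or vehicle are added at 20 hours, with lysis at 24. Parallel wells should confirm comparable transcripts by RT-qPCR of a shared sequence after DNase treatment, and comparable protein from the wild-type and protein-only constructs, with none from TTG. Firefly/Renilla ratios are expressed relative to the identically treated empty vector, giving one mean per day. Only then can the mutants be ranked, with wild-type representing both activities. The existing stocks can show activation over their own controls, but cannot establish that the RNA is stronger or the protein inactive.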